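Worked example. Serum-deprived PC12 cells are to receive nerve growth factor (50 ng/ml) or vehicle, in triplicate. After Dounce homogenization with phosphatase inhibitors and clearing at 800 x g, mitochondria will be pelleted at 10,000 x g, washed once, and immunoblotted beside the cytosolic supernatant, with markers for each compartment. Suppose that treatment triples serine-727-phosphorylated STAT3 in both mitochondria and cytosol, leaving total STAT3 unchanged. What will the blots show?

The phosphorylated protein must first survive homogenization and fractionation. Phosphatases could remove the serine-727 phosphate, but inhibitors are present and the usual cold handling slows turnover further. A similar fractional loss from treated and vehicle samples would weaken both bands while preserving their ratio. Erasing the response would require extensive or strongly unequal loss, and neither is likely here.

The 800 x g spin then removes nuclei, unbroken cells and some mitochondria. Nuclear STAT3 is discarded at this point, and a little more material is lost during the wash. These losses reduce yield, but the threefold change is specified within the two compartments being sampled, so losing part of either does not alter its fold change.

The 10,000 x g pellet is a crude mitochondrial fraction, containing some other membranes and residual cytosol. Because most STAT3 is cytosolic, even modest carryover could contribute to the mitochondrial band. This would matter if only the cytosolic pool responded. Here both pools triple, so any mixture of the two also triples, as does cytosol containing protein leaked from damaged mitochondria. The wash reduces carryover, and the compartment markers will reveal substantial mixing. Other membranes would have to supply a large, unresponsive pool of phosphorylated STAT3 to mask the rise, and nothing suggests that they do.

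With exposures in the linear range, the blots should show a roughly threefold stronger phospho-serine-727 STAT3 band, near 90 kDa, after nerve growth factor in both the mitochondrial and cytosolic fractions. Total STAT3 should be unchanged within each fraction, so the ratio of phosphorylated to total protein will also rise about threefold. The mitochondrial bands will probably be fainter per cell equivalent, and each marker should be enriched in its own fraction and unaffected by treatment.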